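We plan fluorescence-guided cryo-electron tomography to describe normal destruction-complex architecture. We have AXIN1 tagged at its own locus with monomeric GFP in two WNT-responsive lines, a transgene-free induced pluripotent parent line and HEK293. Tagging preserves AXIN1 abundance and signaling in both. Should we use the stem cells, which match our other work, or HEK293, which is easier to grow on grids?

Most people would question the tag, but normal abundance and signaling are reassuring there. My concern is that you'll aim at bright objects, and one of your hosts makes a foreign protein. When such a protein stockpiles native ones, targeting by brightness favors the stockpile, and higher resolution just describes the wrong object in more detail.

HEK293 carries adenoviral E1B-55k, which can enclose endogenous AXIN1, APC, DVL2 and tankyrase in typically one 1–4 µm perinuclear aggregate. I suspect that you would mill straight to it and publish an oversized structure as the normal complex. Results from engineered derivatives are mixed, so only a check will tell for your clone.

Choose the stem cells, which lack E1B-55k, and don't reject their foci merely for being perinuclear. If you need HEK293 for some grids, first co-stain fixed sister cultures for E1B-55k. Fill its outline in three dimensions and, across at least 100 cells, count overlapping GFP objects separately to learn what your targeting would pick. See whether those targets disperse with two independent siRNAs against E1B-55k, compared with a control and verified by blot at about 72 hours. Confirm any architecture in the stem cells before calling it normal.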